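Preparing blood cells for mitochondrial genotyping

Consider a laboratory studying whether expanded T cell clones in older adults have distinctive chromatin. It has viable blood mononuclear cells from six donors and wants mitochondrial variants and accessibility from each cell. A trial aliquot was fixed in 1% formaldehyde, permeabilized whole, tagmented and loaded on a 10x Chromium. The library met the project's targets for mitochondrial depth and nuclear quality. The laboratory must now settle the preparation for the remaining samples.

The laboratory should keep its formaldehyde preparation. This fixative becomes a concern when the protocol is carried over to DNBelab C4, where mitochondrial recovery tends to be poor, perhaps because crosslinks hinder amplification inside the droplets. Cold absolute methanol is the remedy on that instrument. These cells, however, are going onto a Chromium, the platform for which the formaldehyde protocol was developed, and the trial library is satisfactory. An advantage for methanol on C4 does not establish one here.

Fix the remaining samples exactly as the trial aliquot was fixed, then quench and wash. Permeabilize with NP-40, leaving out Tween-20 and digitonin so that mitochondrial DNA stays with its cell. Tagment and load as usual.

Align against a reference in which nuclear copies of mitochondrial DNA are masked. Use the trial's mitochondrial fraction and duplication rate to set sequencing depth, allowing for several thousand unique nuclear fragments per cell. Well-supported variants can then mark clones for the chromatin comparison, while very rare calls still need sensitive independent confirmation.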